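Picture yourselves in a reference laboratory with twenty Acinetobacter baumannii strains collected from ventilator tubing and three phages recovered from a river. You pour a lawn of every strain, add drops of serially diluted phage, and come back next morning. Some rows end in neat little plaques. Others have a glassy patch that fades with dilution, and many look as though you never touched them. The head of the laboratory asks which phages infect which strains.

Your first instinct is probably to mark the rows without plaques as resistant, perhaps with a growth curve for reassurance. But a phage can fail to plaque on an A. baumannii strain, leave its turbidity unchanged, and still reproduce on it in broth. Capsule production differs between plates and liquid, although that has not been proved to be the reason.

So accept the rows with plaques, and ask of every other pair whether the phage can outrun dilution.

Begin by securing a way to see it. Each phage needs an indicator strain on which it makes countable plaques. Even the strain you grew it on may not qualify, and if nothing in the panel does, try a capsule-deficient mutant. Skip this and your negatives are uninterpretable.

Now prepare three tubes per pair, each with 6 ml of LB, a hundredfold dilution of overnight culture, and around 10^4 PFU/ml. Run three controls beside them. A known host shows that the phage is active, a tube without bacteria shows what merely carries over, and a tube without phage shows whether the strain releases anything that harms the indicator.

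Keep everything shaking at 37°C for three days, moving one part in a hundred to fresh broth each day. Take a sample before each move and on the last day, filter it, and count plaques on the indicator.

Follow the arithmetic. Without reproduction, ten thousand per millilitre becomes a hundred, and then one. A 5 µl drop needs about two hundred per millilitre to show a plaque. If you still find abundant phage and the controls are clean, it replicates in liquid. If it has gone, yet flourishes on the known host, say that no infection was detected. Late or single-tube amplification may mean mutants, so start those again from your original stock. Record these answers beside the plate scores without merging them.

Finally, reproduction does not establish usefulness in treatment. To assess suppression, follow OD600 with one phage per cell against an untreated culture, and stop analysing when aggregates appear, at around ten hours.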